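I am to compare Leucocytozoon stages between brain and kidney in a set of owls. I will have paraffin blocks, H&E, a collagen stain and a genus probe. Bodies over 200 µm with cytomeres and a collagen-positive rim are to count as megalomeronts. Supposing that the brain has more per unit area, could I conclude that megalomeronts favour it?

What would I really be counting? Big things with rims. A boundary can belong to the surrounding anatomy as easily as to the object I want, and if I never identify it, both kinds go into my total. I remember that virus-infected bacterial cultures can form clumps which imaging mistakes for biofilm, making a defective strain look competent.

My version would be ordinary meronts massed within a blood vessel, which can pass for one megalomeront about 300 µm wide. The collagen stain can colour either wall, and the probe can't tell stages apart. If such clusters are commoner in brain, I could report a preference for that organ when I had really found obstructed vessels. I don't know that they are, but these counts couldn't exclude it.

I need to ask of every rim whether it is a vessel wall. I'll add smooth muscle actin on adjacent 2 µm sections, checking that normal vessels stain. I'll call a cluster only when the anatomy agrees, looking for lining cells, erythrocytes behind an intact wall, and branches. I'll search deeper levels for the central body, the enlarged nucleus of a single host cell, and compare organs using only megalomeronts confirmed that way.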